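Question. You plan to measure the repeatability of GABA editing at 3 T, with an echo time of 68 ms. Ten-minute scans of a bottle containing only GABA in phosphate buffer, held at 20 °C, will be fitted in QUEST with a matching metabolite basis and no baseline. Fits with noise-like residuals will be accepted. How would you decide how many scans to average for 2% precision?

Model answer. A fit restricted to a fixed list of components can hide unlisted ones and still look good, much as a model of one population expansion can pass its test on DNA shaped by two. In brain spectra, fitted GABA probably widens to take in macromolecules and a feature at 3.2 ppm. That requires unlisted signals, however, and this bottle supplies neither. The basis is complete, so the residual is a fair criterion.

Fit about ten pilot scans as planned and calculate their coefficient of variation, CV. For independent repeats, average (CV/2%)² scans, rounding up. A CV of 4% would call for four.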